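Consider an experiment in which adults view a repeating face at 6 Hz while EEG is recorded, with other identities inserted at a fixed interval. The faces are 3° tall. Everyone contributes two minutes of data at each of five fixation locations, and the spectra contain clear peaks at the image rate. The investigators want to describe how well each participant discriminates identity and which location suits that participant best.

The face height of 3° is the detail that governs all three answers.

**Question 1. Can these recordings support individual profiles?**

They probably cannot. Identity responses to faces this small hover near threshold, so most people pass at some locations and fail at others, and only about one in seven passes everywhere. Noise alone can create that patchwork. Packing the features near the fovea does not evidently abolish fixation differences, and looking centrally is no remedy. The image-rate peaks show only that vision followed the stream.

**Question 2. How should the experiment be redesigned?**

Above all, raise the height to about 6.7° or more, where detection stops climbing. For a cautious forecast of complete detection, raise the per-location rate to the power of the number of locations. A rate near 0.6 for small faces gives 0.6^5, or about 8%, whereas 0.85 for larger ones gives about 44%. These rough values suit young adults and should be checked in a pilot.

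Sample both eyes separately, the nose, the mouth and a point just below the nasion. That last point is a reasonable choice when only one fits, though evidence of an advantage is slim.

**Question 3. How should the new data be analyzed?**

Identify harmonics of the identity-change frequency in the group spectrum, discarding image-rate multiples. Within each participant and location, add the spectral segments centered on those harmonics and pool occipitotemporal electrodes. Estimate noise from about 20 flanking bins, leaving out the adjacent bins and the two most extreme. Accept a response when z = (target amplitude − noise mean)/noise SD exceeds 1.64.

Next, set aside any size at which most participants fail somewhere. Otherwise, mark a location as preferred when its baseline-corrected amplitude tops the participant's median by 2.5 scaled median absolute deviations. Repeat recordings to verify preferences, and try other locations before judging anyone's discrimination weak.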